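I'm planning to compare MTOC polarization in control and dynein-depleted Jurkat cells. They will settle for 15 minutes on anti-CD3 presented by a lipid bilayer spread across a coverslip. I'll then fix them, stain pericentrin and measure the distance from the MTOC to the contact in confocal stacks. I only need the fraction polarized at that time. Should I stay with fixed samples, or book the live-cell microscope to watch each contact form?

Stay with fixed samples. A short MTOC distance becomes ambiguous when Jurkat cells meet anti-CD3 beads, because they can engulf a bead and leave it beside the MTOC. Your antibody is on a bilayer spanning a coverslip, and a cell cannot enclose that surface, so you don't need movies to establish that it stayed outside.

Image random fields and score at least 70 cells per condition, setting any cutoff with cells on a non-activating adhesive surface. Count a cell as polarized when both side views show its MTOC centered and at the bilayer.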